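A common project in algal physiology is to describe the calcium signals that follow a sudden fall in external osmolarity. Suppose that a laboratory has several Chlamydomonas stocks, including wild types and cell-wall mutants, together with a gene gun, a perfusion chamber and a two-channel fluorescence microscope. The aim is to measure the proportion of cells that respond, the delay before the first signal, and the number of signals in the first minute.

The most important decision is to use a walled wild type. Mutants might be expected to swell more and signal more strongly, but they can remain entirely silent, while half or more of walled cells respond. With salt the order can reverse, so salt sensitivity is no guide. The evidence is sparse and the cause unsettled, so always pair a mutant with a walled control.

1. Load dextran-conjugated Oregon Green BAPTA and Texas Red biolistically. After two hours of recovery, choose motile cells.
2. Perfuse attached cells at 3 ml/min with 5 mM HEPES, pH 7.4, containing 1 mM KCl and about 300 µM free Ca²⁺. Calcium as high as 10 mM provokes spontaneous spikes.
3. While recording at 3-5 frames per second, change rapidly to deionized water with 50 µM CaCl₂. Twofold dilution is insufficient. To keep calcium and pH constant, instead acclimate cells for an hour in buffer plus 100 mM sucrose, then change to tenfold-diluted, sucrose-free buffer with both matched.
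4. Compute the green/red ratio, R, treating flagella separately because they fire independently. Apply Savitzky-Golay smoothing (window 5, order 2), and fit the baseline, R₀, by asymmetric least squares.
5. Accept events with R/R₀ above 1.03 for at least two consecutive frames, and check unstimulated traces for false positives. A 10% cutoff would lose most spikes, which average about 6%.

Expect responders to begin after roughly 15 seconds and give about four spatially uniform spikes in the first minute, each around two seconds long. Removing external calcium with EGTA or adding 10 µM ruthenium red should largely eliminate them.

Test the dye in silent mutants with 120 mM NaCl. Finding no responders among n cells still allows a true fraction up to roughly 3/n at 95% confidence. Reassess strain and threshold whenever the species or indicator changes.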